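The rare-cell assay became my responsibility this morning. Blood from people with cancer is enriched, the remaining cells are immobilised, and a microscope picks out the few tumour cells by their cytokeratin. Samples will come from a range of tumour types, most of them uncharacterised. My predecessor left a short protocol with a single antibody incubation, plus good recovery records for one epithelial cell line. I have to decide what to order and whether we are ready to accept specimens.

What do those records actually establish? If that line is loaded with cytokeratin, they only show that we can find easy cells. For those, one incubation is enough. With unknown tumours I have to plan for low expression, where a cocktail of labelled antibodies can miss something like nine cells out of ten. Adding more clones is no assurance, because I could cover every isoform and still have too few fluorophores on the cell.

So the main change is to leave the primaries unlabelled and pile bright secondaries onto them. That affects my shopping list. CK3-6H5, AE1 and AE3 are mouse IgG1, and the secondary must see only that subclass. My CD45 must be something else, or white cells will glow in the tumour channel. The IgG2a clone 5B1 fits, whereas J33 and HI30 do not.

At the bench, I will immobilise, fix and permeabilise as usual. Everything afterwards happens at room temperature, with antibodies in PBS plus 1% BSA, 0.05% Tween 20 and Fc block. The three primaries get 30 minutes, with 5 µg/mL as my opening concentration. I wash three times. The Alexa Fluor 488 anti-IgG1 (10 µg/mL), CD45-PE (around 1:11) and DAPI (0.5 µg/mL) then get 20 minutes together. I wash three times again, take images, and tally nucleated cells showing keratin but no CD45.

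My faintest relevant line should govern titration, exposure and threshold, judged against donor cells alone and a sample given no keratin primaries. For every line I want replicate spikes of around 10, 100 and 1,000, a linear response, and a recovery figure from 100 × detected / spiked. Should it disappoint, counting before staining and trying both stains on twin aliquots will show whether cells are absent or merely dark.

I might still miss a quarter to half of the weak cells, along with any that make no keratin. That expectation rests on little evidence, so specimens can wait until I have numbers of my own.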